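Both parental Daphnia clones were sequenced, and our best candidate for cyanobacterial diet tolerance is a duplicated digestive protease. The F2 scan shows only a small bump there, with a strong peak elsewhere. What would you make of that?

The protease locus is probably a minor contributor in this cross, and I would follow the strong peak. Before demoting the gene itself, though, I would make three checks.

1. Find out where the extra copy actually sits. Short reads pile onto the reference gene even when the duplicate lies elsewhere, so your strong peak could be the duplicate. Measure copy number in every phenotyped F2 by read depth or ddPCR and map it as a trait. If it maps to the peak, confirm the insertion with long reads or junction PCR.

2. Check that the cross tests the duplication properly. Collapsed copies produce false heterozygotes and weaken linkage, so rescan using unique flanking markers. Daphnia clones are often heterozygous, so also confirm that the F1 inherited different copy number alleles. Tandem copies can also be lost or gained while flanking markers stay unchanged, hiding a dosage effect from the scan. Yours may well be stable, but check that F2 copy counts match their flanking genotypes.

3. Ask whether the peak regulates the protease. Compare its expression and gut activity among F2 clones grouped by peak genotype, on both diets. A difference at equal copy number would suggest regulation from that locus.

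Then refit the scan with the main peak as a covariate and test for an interaction. Also regress tolerance on measured copy number within each peak genotype, since dosage may matter in only one background. If the protease still explains little, work through the genes under the peak using your parental sequences. Check growth on good food too, since a peak found on both diets may reflect general vigor.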